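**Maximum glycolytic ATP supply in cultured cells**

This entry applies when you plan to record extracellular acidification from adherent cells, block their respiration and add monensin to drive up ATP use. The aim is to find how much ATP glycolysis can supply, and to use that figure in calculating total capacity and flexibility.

1. Include 2 mM glutamine-only wells, 10 mM glucose wells and cell-free blanks, all handled identically. Despite standard corrections, sugar-free MCF7 cells can show about one-sixth of the glucose capacity, and other lines need checking individually.
2. Compare them after monensin, because the signal is absent before the drugs.
3. Calculate normally if attached sugar-free cells match blanks and glucose wells respond, since there is nothing to remove.
4. If they clearly exceed blanks, subtraction shows the possible overstatement but is unproven as a correction. Report capacities and flexibility both with and without the sugar-free value.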